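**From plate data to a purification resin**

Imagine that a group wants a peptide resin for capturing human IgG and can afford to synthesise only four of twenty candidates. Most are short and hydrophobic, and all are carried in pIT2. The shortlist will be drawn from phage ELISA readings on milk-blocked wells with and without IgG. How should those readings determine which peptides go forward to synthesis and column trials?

The resin will carry the peptide, whereas the ELISA tests a fusion that also contains a 27-residue His/myc linker. This linker can make a selective peptide adhere to milk-blocked wells. A shortlist based on the initial ratios of target to background may therefore exclude a good ligand over a component that would never reach the column.

Sort the candidates before ranking them. Those that bind IgG with little background need no alteration. Those that bind milk well above non-displaying phage should be rebuilt, for example by inverse PCR, with exactly three alanines in place of the linker. Assay them again on both surfaces beside non-displaying phage, using an antibody against the phage coat because the tags have been deleted.

The evidence for this repair is narrow. It gives much less background with continued binding for one aromatic IgG ligand. For other candidates, compare the two constructs in dilution series containing equal numbers of virions.

Restore to contention every peptide whose IgG signal now separates clearly from milk, and only then choose the four to synthesise.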